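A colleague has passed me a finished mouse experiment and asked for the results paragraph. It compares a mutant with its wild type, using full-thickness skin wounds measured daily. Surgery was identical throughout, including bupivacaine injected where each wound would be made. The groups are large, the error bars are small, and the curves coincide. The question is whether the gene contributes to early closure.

Writing "the gene is not required" would mistake a result under bupivacaine for a result about ordinary healing. The drug's effect on closure can last days longer than its nerve block and take away the lead that wild types would have had. Equal treatment can thus produce equal curves despite a real genetic effect, with no change in the final closure day. More animals would only make that misleading answer more precise. The mechanism is unsettled, so I cannot dismiss this just because the gene has no known role in nerves.

My paragraph can state that we detected no difference under local bupivacaine, that masking is possible, and that the question remains unanswered.

Answering it takes saline arms. I would run both genotypes with and without the drug, concurrently and with random allocation. The veterinarians and I would settle on substitute analgesia for every mouse, recognising that it could affect healing itself.

For each animal, f(t) is wound area divided by day 0 area, and the area under the curve is the sum of [f(t) + f(t+1)]/2 over daily steps. I would examine days 0–5 on their own, since wounds can catch up later. With one value per mouse, I would estimate (mutant − wild type) under saline minus (mutant − wild type) under drug, and its confidence interval. A pilot would supply the variance for choosing group sizes.

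Findings vary among labs, and some null results are simply right. My check is whether bupivacaine slows our wild types as the genotype gap contracts.

I would also verify expression in this strain and repeat on another before speaking broadly. Finally, I would try to rescue any deficit, using protein and vehicle on paired wounds if the protein is extracellular.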